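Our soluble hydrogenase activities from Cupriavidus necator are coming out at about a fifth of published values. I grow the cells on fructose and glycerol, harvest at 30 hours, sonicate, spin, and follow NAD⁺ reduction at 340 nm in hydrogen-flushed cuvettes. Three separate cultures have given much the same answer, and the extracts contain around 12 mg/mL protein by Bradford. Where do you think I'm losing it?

My best bet is that the cells aren't fully derepressed at 30 hours. Hydrogenase builds up during slow growth on glycerol, after the fructose runs out. In order, I'd consider:

1. The harvest is early. Use 0.2% each of fructose and glycerol at 30 °C, and sample at 30, 48 and 72 hours. Include 1 µM NiCl₂, since maturation needs nickel.
2. You're measuring the lag. Aerobically prepared enzyme needs reductive activation, so add 5 to 10 µM NADH and take the steepest linear slope.
3. The cuvette conditions are limiting. Bubble hydrogen through the liquid itself, since residual oxygen lets membrane fragments reoxidise NADH. Use 50 mM Tris pH 8, 1 mM NAD⁺ and 1 µM FMN at 30 °C, avoiding sodium buffers, which inhibit.
4. Extraction is damaging the enzyme. Your protein yield suggests adequate breakage, so try shorter pulses on ice in 50 mM potassium phosphate pH 7. Keep NADH out of the stock, as reduced enzyme is unstable in air.

Try the cuvette changes first, because they only take an afternoon. If rates stay low, run the time course, comparing extracts with cells permeabilised in about 0.005% CTAB. Much higher activity per volume of culture in the cells points to extraction. If both stay low, restart from frozen stock, and check that the published figures are for crude extract from your strain, rather than an overproducer.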